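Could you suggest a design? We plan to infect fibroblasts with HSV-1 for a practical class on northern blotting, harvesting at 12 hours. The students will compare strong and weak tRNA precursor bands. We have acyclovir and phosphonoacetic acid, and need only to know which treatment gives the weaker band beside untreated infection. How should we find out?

Both drugs act on one step, so any conclusion drawn from their agreement inherits every side effect of blocking that step. Stopping the viral polymerase leaves fewer templates and much less viral RNA. That may be why these drugs prevent tRNA induction even though it doesn't strictly require replication, and it would matter if you were claiming a mechanism.

You only need to know which treatment weakens the band more. Viral RNA may well plunge in your cultures, but the band is just as useful to your class whatever makes it faint.

Run mock and infected cells with vehicle and with each drug, using independent infections. Load equal amounts of total RNA, quantify the precursor separately from mature tRNA, and choose the treatment that gives the clearest reproducible contrast.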